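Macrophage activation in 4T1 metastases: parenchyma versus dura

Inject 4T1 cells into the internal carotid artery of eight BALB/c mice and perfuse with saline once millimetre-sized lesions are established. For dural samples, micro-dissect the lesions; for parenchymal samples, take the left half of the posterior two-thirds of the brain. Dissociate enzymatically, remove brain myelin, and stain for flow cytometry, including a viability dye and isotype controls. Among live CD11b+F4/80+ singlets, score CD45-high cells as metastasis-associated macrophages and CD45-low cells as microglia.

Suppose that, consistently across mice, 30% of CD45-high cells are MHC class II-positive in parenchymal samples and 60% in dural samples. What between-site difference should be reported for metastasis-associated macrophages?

The two samples are collected differently, so the first question is whether the CD45-high gate captures comparable cells. The brain piece includes uninvolved tissue. Its microglia fall mostly in the CD45-low gate, but its perivascular, leptomeningeal and choroid plexus macrophages could be counted as metastasis-associated.

To dilute a true 60% to 30%, these bystanders would have to make up half the gate even if none expressed MHC class II. Some do, and if roughly 20% were positive, they would need to make up three quarters. They are sparse in normal brain, whereas millimetre-sized 4T1 lesions recruit myeloid cells heavily, and the sampled region should contain lesions if it is on the injected side. Recruited cells should therefore dominate. As a rough illustration, if one fifth of the gate were such bystanders, the lesion value would be about 33%, leaving the contrast intact.

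Activated microglia can also raise CD45 and enter the gate. They generally remain dimmer than recruited macrophages, however, and would likewise have to supply at least half the events to explain the gap. Some spillover is plausible, but that much is unlikely.

The result to report is that MHC class II-positive cells are about twice as frequent among metastasis-associated macrophages in dural lesions as in parenchymal samples, 60% versus 30%, a difference of 30 percentage points. This supports a site-dependent activation phenotype in the population defined as CD11b+F4/80+CD45-high, although one marker does not establish greater antigen-presenting function.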